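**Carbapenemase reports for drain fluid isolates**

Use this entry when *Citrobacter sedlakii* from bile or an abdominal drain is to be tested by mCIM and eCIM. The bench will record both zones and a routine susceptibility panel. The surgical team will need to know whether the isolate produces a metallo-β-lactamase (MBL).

Two positives normally mean an MBL, but that rule can mislabel meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies. The dense suspension allows weak serine activity to consume the drug. The cause of the larger EDTA zone is not established.

1. Without an identified MBL gene, enter double positives as "class unconfirmed" and retain precautions, because either wrong call could misdirect care.
2. Obtain carbapenemase PCR and carbapenem and ceftazidime-avibactam MICs to expose discrepancies. Negative PCR and susceptibility cannot clear the isolate, as both occur with MBLs such as IMP-27.
3. At the same time, repeat the mCIM with imipenem and imipenem-relebactam disks in separate tubes (1 µL loopful, 2 mL broth, four hours, 35°C). Run KPC, NDM and negative controls, since there is no established cutoff.
4. Treat even partial recovery, such as no zone becoming roughly 15 mm, as support for a serine enzyme. Relebactam also inhibits KPC, so a carbapenemase remains possible.
5. Sequence unresolved isolates, including those with absent or doubtful recovery, to catch genes PCR misses.
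6. Report any confirmed MBL. Otherwise, lift precautions only once inhibitor tests or sequencing argue against one and serine carbapenemases are excluded.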